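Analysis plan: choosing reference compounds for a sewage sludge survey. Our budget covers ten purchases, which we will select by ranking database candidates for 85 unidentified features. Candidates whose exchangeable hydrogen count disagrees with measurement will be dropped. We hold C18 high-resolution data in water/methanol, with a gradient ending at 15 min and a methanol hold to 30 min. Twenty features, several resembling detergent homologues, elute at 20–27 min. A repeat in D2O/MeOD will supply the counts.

The ranking depends on pairing each feature with its true deuterated partner. Long-tailed surfactants with polar heads can leave the hold as much as 10 min or so earlier in D2O/MeOD, forming sharp peaks near the gradient's end. Matching at the original times could leave them uncounted, or assign an unrelated ion and eliminate the correct candidate.

1. We will label each feature by likely structure and by elution in the gradient or the hold.

2. Gradient features will receive a provisional tolerance of ±0.4 min.

3. All twenty late features will be acquired and matched from 13 min to beyond their original times. We will inspect 15–18 min first, while retaining the whole interval because some may not move. This is the most consequential setting in the plan.

4. For each candidate with n hydrogens on O, N or S, we will raise the normal ion's mass by (n+1) × 1.00628 for [M+D]⁺ or (n−1) × 1.00628 for [M−D]⁻. These masses will form an inclusion list, since about half the signal is typically lost. Isolation will be about 1 m/z. Apparent single deuterium shifts will be checked against carbon-13, which falls 0.0029 Da lower.

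5. Standards already in stock, including late surfactants, will be run in both eluents. A plot of one retention time against the other will set separate final windows for gradient and hold. This check is necessary because evidence for the shift is limited to one column type and mostly anionic compounds.

6. Accepted pairs must agree in accurate mass, fragments and homologue behaviour. Counts will come from precursors, because fragments may acquire deuterium in the collision cell.

7. Missing partners will prompt a search of earlier full scans before any longer run. Features still unpaired will keep all their candidates, since weak anions can simply disappear. We will then filter, rank and order.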